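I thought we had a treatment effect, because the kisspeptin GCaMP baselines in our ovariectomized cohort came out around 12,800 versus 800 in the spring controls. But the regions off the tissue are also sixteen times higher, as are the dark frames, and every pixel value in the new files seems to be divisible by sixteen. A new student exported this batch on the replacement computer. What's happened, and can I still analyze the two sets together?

Almost certainly, 12-bit camera data have been scaled into a 16-bit range, which multiplies every pixel by 16. Biology wouldn't change the dark frames, and 12,800 divided by 16 is exactly 800, so the baseline difference disappears. The scaling loses no information, and you can analyze the sets together once they match.

1. Confirm it by exporting one original spring recording on the replacement computer and comparing it with its old export. Every pixel should be exactly 16 times higher. If they're identical, look at the bit depth or alignment setting in the acquisition software instead.
2. Re-export the new batch with scaling off, or divide copies by 16 in your script. Keep the originals untouched.
3. Rerun the analysis with dark frames and backgrounds on the same scale. A pure multiplier cancels in ΔF/F, so those values may already be right, but a hard-coded offset, intensity threshold or saturation cutoff would be wrong.
4. Check that exposure, gain, binning and illumination matched, then save the export settings as a preset for the student.

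Because the controls and ovariectomized mice were recorded at different times, treatment is still confounded with batch. Event frequency and ΔF/F are safer comparisons than raw brightness, and a few concurrent controls would make any difference more convincing.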